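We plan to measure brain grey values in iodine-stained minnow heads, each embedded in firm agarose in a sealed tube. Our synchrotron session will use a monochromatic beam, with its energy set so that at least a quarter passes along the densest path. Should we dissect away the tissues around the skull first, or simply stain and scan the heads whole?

Movement and drying are the usual concerns, but sealed agarose deals with both.

Your target does sit beside structures that stain intensely, and dense objects can darken their neighbourhood by selectively removing a beam's softer X-rays. On a tube scanner, iodine-laden lenses can make adjacent brain read low in this way, which is why they are removed through the corneal margin before staining.

That effect requires a mixture of energies, however. Yours has only one, so the lenses can weaken the beam but cannot harden it. Your transmission also leaves ample photons behind them. Dissection would add labour and a risk of distorting the brain.

Use whole heads, with lenses in and skulls closed. Stir them in 1% iodine and 2% potassium iodide, replacing it daily until the brain is stained throughout, then embed and scan.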